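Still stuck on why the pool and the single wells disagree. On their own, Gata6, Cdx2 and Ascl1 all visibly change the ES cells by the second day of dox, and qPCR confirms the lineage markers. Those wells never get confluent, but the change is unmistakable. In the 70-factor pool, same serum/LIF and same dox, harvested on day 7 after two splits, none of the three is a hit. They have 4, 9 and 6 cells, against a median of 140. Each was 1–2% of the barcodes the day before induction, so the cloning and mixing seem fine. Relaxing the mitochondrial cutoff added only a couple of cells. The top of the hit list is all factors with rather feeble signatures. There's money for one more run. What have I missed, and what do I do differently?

Your strongest factors have most likely been outgrown, so harvest much earlier, at about 24 hours. Potent factors reshape the transcriptome within 12 to 24 hours despite LIF. Their cells then divide more slowly and die more often, which fits those wells never reaching confluence, while their neighbors keep doubling every 12 to 16 hours. Five doublings of difference turns an expected 140 cells into about four. The two splits probably made it worse, since differentiated cells can lift and replate poorly. By day 7 you had selected for factors that leave ES cells growing happily, hence the feeble hit list, and the three had too few cells to score.

Loss during the final dissociation or barcode silencing is also possible, but less likely to explain all three. The mitochondrial filter clearly isn't the problem.

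Before spending the run, induce the pool again and sequence barcodes from genomic DNA on days 0, 1, 2, 3, 5 and 7, with a no-dox culture alongside. A progressive, dox-dependent fall confirms dropout. If the barcodes persist in cells lysed on the plate but vanish from the suspension, fix the dissociation. If they persist in both, look at barcode expression and assignment. Induction speed varies, so also repeat your single-well qPCR at 12, 24, 48 and 72 hours and take the earliest clear response. Meanwhile, check the markers in the 19 cells you already have, and rank all 70 factors by depletion since induction, as other strong ones are probably hiding there.

For the run, seed thinly enough to need no split. Even day 3 is late for the main harvest, since losing one doubling a day leaves half a factor's share at day 1 but only an eighth at day 3. If you can spare the cells, add a hashtagged 72-hour sample for slower factors, and keep early hits even if they vanish from it. Check that the plate is bare after dissociation, include a neutral control such as GFP, and aim for at least 100 to 200 cells per factor. Boost the depleted factors about threefold in the starting mix, and report abundance separately from expression effects.

At 24 hours you'll see lineage programs starting, rather than mature cell types. If you need the later fates, grow the depleted factors in separate wells and combine them with the early sample at harvest, using hashtags and time-matched controls, so that they never have to compete.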